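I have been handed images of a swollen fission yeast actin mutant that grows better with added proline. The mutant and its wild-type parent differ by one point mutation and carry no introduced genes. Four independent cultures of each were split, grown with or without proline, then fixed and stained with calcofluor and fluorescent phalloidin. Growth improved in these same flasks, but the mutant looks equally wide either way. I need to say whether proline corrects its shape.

Each width records how a cell grew before fixation. Had these cells expressed Lifeact-GFP, that reporter could have partly corrected both groups and hidden a response, and I would need an untagged comparison. But these strains carry no reporter, and phalloidin arrived after growth ended. I will therefore subtract treated from untreated mean width for each culture and report the average with a paired 95% confidence interval. If that excludes a meaningful narrowing, I will conclude that proline improves growth without appreciably correcting width under these conditions.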